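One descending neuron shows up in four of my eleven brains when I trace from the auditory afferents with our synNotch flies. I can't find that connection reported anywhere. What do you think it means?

My best guess is a real but weak contact near the reporter's threshold. Some descending neurons, including the giant fiber, do receive direct auditory input, so it is plausible. However, synNotch can also report nonsynaptic contact or leak, and four of eleven cannot distinguish these.

First, score about twenty age-matched brains lacking the ligand, blind and alongside new experimental ones. Similar labeling there means background. Also check that the neuron's dendrites overlap the afferent terminals, and that your driver labels nothing else nearby. If your ligand is untargeted or a neurexin, syntaxin, Dpr10 or DIP-gamma fusion, repeat with synaptobrevin or syndecan, since even presynaptically enriched ligands can label non-partners. Results vary between labs, so check that known non-partners stay dark.

Then identify the cell in FlyWire and look for Johnston's organ inputs, since many connections there have never been described in papers. If it holds up, activate the afferents while recording from the neuron, where a short, consistent latency would support a direct connection.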